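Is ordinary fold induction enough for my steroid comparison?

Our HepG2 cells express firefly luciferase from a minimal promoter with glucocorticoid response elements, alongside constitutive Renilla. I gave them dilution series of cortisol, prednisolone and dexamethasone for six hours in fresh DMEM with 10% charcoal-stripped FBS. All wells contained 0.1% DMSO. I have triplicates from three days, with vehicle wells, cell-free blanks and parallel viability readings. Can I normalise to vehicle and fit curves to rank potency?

Best answer: Yes, the standard analysis suits this experiment.

The dosing medium is a serious concern in a similar-looking assay, the aryl hydrocarbon receptor (AhR) reporter. Fresh DMEM can stimulate that receptor to hundreds of times its saline baseline, with FBS masking an unpredictable share. For brief AhR exposures, one would switch to PBS or pure adult human serum and check whether the ranking changes between them.

Your luciferase, however, is driven by glucocorticoid response elements, so it does not report the medium's AhR activity. Charcoal stripping also depletes the serum steroids that could raise your own baseline. Moving to PBS would deprive the cells of nutrients and loosen them for no benefit. Keep your data and proceed as follows.

1. Subtract the cell-free blank from each luminescence channel.
2. Exclude doses that clearly reduce viability, and check that Renilla does not shift systematically with dose.
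3. Divide firefly by Renilla for every well.
4. Divide those ratios by the mean vehicle ratio on the same plate to obtain fold induction.
5. For each steroid on each day, fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope parameter. Make sure your doses cover both plateaus, or the EC50 will be poorly defined.
6. Average the three log EC50 values for each steroid and report their spread. The days are your independent replicates, while the triplicate wells describe variation within a plate.
7. Rank by EC50, with the lowest being the most potent, and list maximum induction separately.

State the medium and exposure time with your results. If two steroids differ by less than the day-to-day uncertainty, leave their order unresolved.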